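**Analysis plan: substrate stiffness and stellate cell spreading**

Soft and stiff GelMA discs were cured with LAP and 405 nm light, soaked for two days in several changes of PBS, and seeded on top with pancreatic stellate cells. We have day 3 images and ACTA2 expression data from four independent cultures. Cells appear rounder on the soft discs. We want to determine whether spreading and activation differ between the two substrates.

We will compare the substrates directly. For each culture, we will average cell area and normalized ACTA2 expression by substrate, then report paired differences with confidence intervals. Roundness can signal photochemical death when stellate cells are exposed to LAP and light together, which is when N-acetylcysteine pretreatment helps. These cells arrived after curing and washing, when the short-lived radicals were gone, so no protected group is needed. Subject to routine viability checks, smaller area together with lower ACTA2 will be read as reduced activation on the softer substrate.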